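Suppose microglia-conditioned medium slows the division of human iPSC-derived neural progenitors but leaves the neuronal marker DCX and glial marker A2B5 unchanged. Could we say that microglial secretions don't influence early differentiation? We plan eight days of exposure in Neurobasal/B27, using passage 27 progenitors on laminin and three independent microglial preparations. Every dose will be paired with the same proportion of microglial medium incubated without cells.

The first objection will be that ingredients of the microglial medium act on progenitors by themselves, but your paired controls account for that.

The weaker point is drawing a general negative from recipients in one medium and at one age. What cells do with a signal depends on the state they are in, and a state that permits a change in growth may not permit a change in identity. Slower division would therefore not show that your assay can detect differentiation.

There is a specific reason for suspicion here. When embryonic stem cell-derived neural stem cells receive monocyte-conditioned medium, Neurobasal/B27 can mask the rise in DCX and A2B5 although proliferation still drops. The rise does appear in KnockOut DMEM/F-12 with the same supplement, but its glial part is lost at passages 20–30. That is thin evidence, from one line and with no known cause, and both your cells and your stimulus differ. If it carries over, though, you would be dismissing a real effect on fate.

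As planned, you could say only that the markers were unchanged in Neurobasal/B27 at passage 27, and that masking wasn't excluded. To settle it, take progenitors below passage 10 and give the same conditioned batches in both your current base and KnockOut DMEM/F-12 plus 2% B27. Start with 5%, 12.5% and 25%, keep the paired controls, and include a known differentiation inducer in each base. Test the interaction between conditioning and base, since similar average marker levels can hide different responsiveness. Trust the negative only if it holds in the early cells across media where the inducer works.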